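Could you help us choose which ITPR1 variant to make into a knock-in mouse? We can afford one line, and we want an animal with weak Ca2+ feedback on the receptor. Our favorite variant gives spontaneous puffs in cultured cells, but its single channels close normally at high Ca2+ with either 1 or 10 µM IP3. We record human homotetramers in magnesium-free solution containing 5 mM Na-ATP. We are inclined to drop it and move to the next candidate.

Single-channel curves arise from the receptor responding to everything in your pipette, including free ATP, which adjusts its Ca2+ sensitivity. Cells keep most ATP bound to Mg2+. Your solution leaves it free, far above the roughly 150 µM EC50, and that can conceal defective inhibition at both IP3 doses. Postpone the choice until you have done the following.

1. Record wild type and each candidate with 100 µM Na-ATP and 1 µM IP3, still without magnesium. Buffer Ca2+ with an appropriate chelator and measure it afresh.
2. Span 0.05 to 300 µM Ca2+. Inhibition will move rightward, so include 30 and 100 µM and replicate most where wild type falls.
3. Run 5 mM ATP alongside, and verify differences at 10 µM IP3.
4. Check that opening still requires IP3, and repeat the imaging at matched expression.

Favor a variant that activates normally, stays more active on the descending limb and has a matching cellular phenotype. This masking is known from only one site in human type 1 channels, so test the equivalent mouse mutation before ordering animals.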